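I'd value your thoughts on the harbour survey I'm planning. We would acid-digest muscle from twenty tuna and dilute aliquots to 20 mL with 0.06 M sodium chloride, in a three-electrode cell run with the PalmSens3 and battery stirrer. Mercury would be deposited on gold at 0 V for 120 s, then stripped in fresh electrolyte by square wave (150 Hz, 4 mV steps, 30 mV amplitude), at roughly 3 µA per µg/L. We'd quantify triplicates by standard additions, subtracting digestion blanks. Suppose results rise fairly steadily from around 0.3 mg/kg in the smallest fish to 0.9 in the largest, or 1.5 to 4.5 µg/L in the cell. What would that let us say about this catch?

The figures are internally consistent. A concentration of 1.5 to 4.5 µg/L in 20 mL represents 30 to 90 ng of mercury, corresponding to 0.1 g of muscle per aliquot. Expected peaks are roughly 4.5 to 13.5 µA, which should be comfortably measurable.

Most tuna mercury is methylmercury, so incomplete digestion could give low results that additions of inorganic mercury would not correct. A thorough, closed oxidising digestion normally deals with this, and a certified fish material would verify recovery. To manufacture the trend, recovery would have to vary threefold in step with fish size, which is implausible. A 10% shortfall would matter only when judging the largest fish against a limit.

Residual organic matter and copper can also affect stripping on gold. However, standard additions compensate for proportional suppression, deposition at 0 V limits copper accumulation, and stripping in fresh electrolyte removes dissolved interferents. Neither is likely to explain a steady threefold rise.

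The results would support total mercury increasing with size in this catch, from about 0.3 to 0.9 mg/kg, as expected from accumulation with age and diet. Assuming wet-weight values, the sampled fish measure below the commonly applied 1.0 mg/kg limit for tuna, although the largest are close enough to need confirmatory analysis for a formal compliance decision. A portion from the largest would deliver about three times as much mercury as one from the smallest. Larger, unsampled fish could exceed the limit, and because tuna range widely, the findings say little about contamination of the harbour itself.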